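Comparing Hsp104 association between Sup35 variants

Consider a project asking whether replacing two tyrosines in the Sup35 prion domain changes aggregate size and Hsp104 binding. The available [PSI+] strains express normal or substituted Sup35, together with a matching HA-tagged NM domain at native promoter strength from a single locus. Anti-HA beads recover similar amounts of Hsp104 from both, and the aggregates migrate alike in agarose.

Compare the variants in cells lacking tagged NM before interpreting either result. Use semi-denaturing agarose electrophoresis, equal protein levels and a Sup35 antibody. A co-aggregating fragment can remove the very difference being sought, and matching its mutation, promoter and copy number offers no guarantee. Whether substitutions are vulnerable is unknown, since the evidence concerns a single deletion.

Next, prepare full-length bait for each variant, placing HA at the junction of M and C. Electrophorese tagged and untagged pairs together, and require agreement in both the direction and approximate extent of any shift.

Only then repeat the capture. Express binding as recovered Hsp104 / [captured Sup35 × (1 − s)]. Here s is the Sup35 signal entering an SDS-polyacrylamide gel after treatment in SDS at 53°C, relative to that after 100°C.

Where untagged sizes barely differ, also count seeds in those strains as they recover from about 12 hours in 3 mM guanidine hydrochloride, washed out before curing. Sluggish recovery accompanied by larger aggregates and more soluble protein indicates defective fragmentation, assuming unaltered conversion.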